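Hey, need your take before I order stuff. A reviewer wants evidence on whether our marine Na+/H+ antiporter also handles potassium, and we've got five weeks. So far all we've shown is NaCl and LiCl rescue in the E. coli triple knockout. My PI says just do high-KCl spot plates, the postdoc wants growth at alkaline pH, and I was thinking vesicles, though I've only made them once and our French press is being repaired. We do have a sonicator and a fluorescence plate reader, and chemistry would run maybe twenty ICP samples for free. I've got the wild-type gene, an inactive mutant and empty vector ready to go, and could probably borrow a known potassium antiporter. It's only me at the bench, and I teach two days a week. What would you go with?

I'd make vesicles, with your postdoc's alkaline growth test alongside as backup. Growth alone is indirect evidence, and high KCl may separate strains only in a narrow window.

1. In week one, borrow the potassium antiporter, plus a sodium-only one to check for rescue by trace sodium. Grow all strains in 1% tryptone, 0.5% yeast extract and 100 mM HEPES-Tris at pH 7.0 and 8.0, reading OD600 at 24 hours. Omit KCl, which lets even the vector grow at pH 8.0. All should grow at 7.0, but of the controls, only the potassium antiporter at 8.0. If yours fails, retest with 87 mM KCl in case its affinity is low. For your PI's plates, try 0.6 to 1.0 M KCl in 0.1 M steps, including osmotically matched sorbitol controls. Order acridine orange, HEPES, Bis-Tris propane, choline chloride, lactic acid and high-purity KCl.
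2. In week two, practise on wild type and vector. Sonication makes usable everted vesicles: use short pulses on ice, clear the debris and pellet at 100,000 g for an hour. Book the ultracentrifuge now, and freeze aliquots to fit around teaching.
3. In weeks three and four, assay three independent preparations per strain at pH 7.5 and 8.5. Start with 10 µg protein per well in 10 mM Bis-Tris propane, 140 mM choline chloride, 5 mM MgCl2 and 1 µM dye. Energise with 2 mM Tris-lactate, then add 10 to 50 mM KCl, NaCl or choline chloride.

Potassium dequenching above the mutant supports transport. A negative is informative if sodium and the borrowed potassium antiporter both work.

If sodium gives no signal by mid-week three, switch to ICP, measuring potassium retained after a KCl challenge in all five strains, in triplicate. That leaves week five for repeats and writing.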